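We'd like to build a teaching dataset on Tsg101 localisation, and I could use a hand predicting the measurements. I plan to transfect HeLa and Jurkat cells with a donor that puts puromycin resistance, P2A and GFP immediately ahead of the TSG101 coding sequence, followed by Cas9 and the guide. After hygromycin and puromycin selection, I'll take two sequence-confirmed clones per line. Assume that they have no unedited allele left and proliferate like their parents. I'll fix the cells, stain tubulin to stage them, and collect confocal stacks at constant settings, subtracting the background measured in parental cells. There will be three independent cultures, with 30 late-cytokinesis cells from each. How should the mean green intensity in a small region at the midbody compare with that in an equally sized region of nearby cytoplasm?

I start with where Tsg101 should be at this stage. Late in cytokinesis, CEP55 recruits it to the midbody, concentrating it in a very small volume, while the rest is spread through the cytosol and on endosomes. P2A separates the resistance protein from GFP-Tsg101, so green fluorescence should follow Tsg101 expressed from its own locus.

My first worry is that a bulky N-terminal GFP could obstruct its interactions. To erase the enrichment, the tag would have to largely prevent recruitment. However, CEP55 binds a short motif in the proline-rich region, beyond the N-terminal UEV domain, and ESCRT-I assembles through the C-terminal part. Tsg101 is also needed for sustained proliferation, and these clones grow normally with no untagged copy to cover for them. A subtle defect remains possible, but one large enough to change this comparison is unlikely.

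Next I wonder whether the measurement could hide the difference. Endogenous expression will be fairly dim, and a cytoplasmic region could land on a bright endosome. Tubulin staining also often leaves a dark gap at the centre of the midbody, which is just where I expect the green signal, so I would centre the region on that gap in the best focal plane. An oversized region would dilute the peak, especially in small, round Jurkat cells, but a tight one should preserve it. An occasional endosome would affect individual cells without overturning the mean.

I therefore expect the mean green intensity to be clearly higher at the midbody than in nearby cytoplasm, in both clones of both lines. The signal should appear as a spot, ring or pair of closely spaced bands at the centre of the bridge. For teaching data, a few-fold enrichment is a reasonable rough estimate, with the exact value depending on region size and how close each cell is to abscission.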